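A drug molecule lies flipped in a computer model of its receptor. Modellers who require the crystal orientation delete that model, yet it can be the best for screening, possibly because its pocket suits other compounds.

An HIV antibody can level off below half-inhibition. Requiring 50% records its real activity as viral resistance. Both rules demand something that genuine positives can lack.

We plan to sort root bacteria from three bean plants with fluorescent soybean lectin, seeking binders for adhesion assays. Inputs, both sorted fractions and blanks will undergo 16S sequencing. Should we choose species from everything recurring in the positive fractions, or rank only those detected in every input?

The second option makes candidates qualify on a property other than the one sought, so its mistakes fall on one class.

| Sought | Requirement | Lost |
|---|---|---|
| Useful model | Crystal pose | Unusual poses |
| Neutralization | 50% inhibition | Partial inhibition |
| Binding | Input detection | Rare or introduced cells |

In gut samples, sorting can reveal binders that input sequencing misses. Suspect the same undercount in roots, and take the first option.

An antibody's cutoff can be lowered, but an undetected taxon offers no denominator, so calculate enrichment only for well-measured taxa. List separately those absent from inputs but recurring in positives, even apparent skin contaminants, since doubtful origin doesn't settle binding. Demote any at similar levels in blanks. Then stain pure cultures from both lists, and accept binding that the competing sugar GalNAc inhibits.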